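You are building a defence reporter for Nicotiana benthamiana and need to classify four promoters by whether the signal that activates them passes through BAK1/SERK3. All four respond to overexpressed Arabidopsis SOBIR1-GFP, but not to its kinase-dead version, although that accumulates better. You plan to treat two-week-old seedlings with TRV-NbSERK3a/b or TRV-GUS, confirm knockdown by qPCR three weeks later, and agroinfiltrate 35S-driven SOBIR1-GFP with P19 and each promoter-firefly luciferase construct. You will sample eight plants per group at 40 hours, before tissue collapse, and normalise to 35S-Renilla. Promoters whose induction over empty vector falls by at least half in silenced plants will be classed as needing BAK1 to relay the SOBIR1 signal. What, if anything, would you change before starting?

Start with what drives these promoters. SOBIR1 comes from a strong promoter, boosted by P19, at a level that eventually kills the tissue. Against that, you set a knockdown that leaves some BAK1 behind, and ask whether output halves.

With very little SOBIR1, promoter output should follow signal strength closely. With a great deal, a sensitive promoter may reach its ceiling, so that losing most of the signal barely changes the light. Four promoters that all need BAK1 could then fall into different classes simply because some saturate sooner. Impending collapse suggests that you are near that upper end.

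Would sampling earlier solve this? Much earlier, you would mostly measure variation in the onset of expression, while much later you would measure dying cells. Forty hours is reasonable. Three weeks allows silencing to spread, TRV-GUS accounts for viral infection, and eight plants should resolve a twofold effect. The inactive but more abundant kinase-dead protein also argues against mere protein overload.

That abundance tells us something else, though: the amount of SOBIR1 is not fixed by its promoter. Silencing a partner could alter its stability, or change how well Agrobacterium transforms the leaf. Less receptor would mimic a broken relay, and more could conceal one. Renilla helps with delivery, but neither it nor your qPCR measures SOBIR1 protein.

I would therefore keep the design with two additions. First, dilute the SOBIR1 strain in a small TRV-GUS pilot, holding total bacteria constant, and use a dose that gives each promoter clear but submaximal induction. Second, blot for SOBIR1-GFP in the assayed leaves of both groups, accepting a halved response as evidence of relay only if the protein has not fallen. Saturation remains a risk that I have inferred, but I am fairly confident these changes will make positive calls sound. I would be less sure of negative calls, because residual BAK1 may suffice.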